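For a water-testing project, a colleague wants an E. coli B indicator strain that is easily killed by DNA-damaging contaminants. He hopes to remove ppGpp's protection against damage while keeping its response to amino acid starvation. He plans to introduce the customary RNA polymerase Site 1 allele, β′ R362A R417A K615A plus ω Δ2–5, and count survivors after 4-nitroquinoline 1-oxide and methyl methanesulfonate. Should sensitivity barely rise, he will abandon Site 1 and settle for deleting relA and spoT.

He should build the indicator with β′ K615A I619A D622A Q623A, known as KIDQ, and an unaltered ω subunit. The customary allele, which possibly retains ppGpp binding, sensitizes cells only modestly to 4-nitroquinoline 1-oxide. KIDQ targets the guanine pocket and brings sensitivity close to that of cells lacking ppGpp. His present plan could therefore make him abandon the very site he needs. KIDQ also does not mimic ppGpp loss during amino acid starvation, where the response relies on Site 2.

The size of the effect needs checking in his B strain and with methyl methanesulfonate, so I recommend this order of work.

First, introduce the four substitutions into the parent and into its ΔrelA ΔspoT derivative, and confirm them by sequencing. With the two starting strains, this gives a panel of four.

Second, run a dose range for each chemical separately. Keep doses at which the whole panel yields countable colonies, and express survival relative to untreated cultures.

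Third, look for two things: KIDQ should approach the deletion strain, and adding KIDQ to the deletion should cause no further loss of survival. Together these indicate that the sensitivity reflects lost ppGpp protection.

Fourth, if any allele gives a weak effect, examine its polymerase before giving up on the site. He can titrate elongation complexes from 0.1 to 12.5 µM against 0.1 µM radiolabeled ppGpp and spot them onto nitrocellulose, with wild type in parallel. Faint binding can be missed, as wild type itself is unsaturated at the top of the range and higher concentrations precipitate. Measuring ppGpp-induced pausing beside wild type is another way to test whether the site still works.

He should take KIDQ forward as the candidate indicator and adopt it for each chemical that passes the four-strain comparison.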